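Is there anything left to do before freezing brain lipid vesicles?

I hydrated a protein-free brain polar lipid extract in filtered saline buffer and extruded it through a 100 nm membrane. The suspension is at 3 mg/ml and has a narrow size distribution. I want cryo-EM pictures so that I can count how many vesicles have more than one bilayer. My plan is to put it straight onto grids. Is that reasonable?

Your plan is fine. Extra cleanup matters when vesicles are affinity-purified from disrupted cells, because soluble proteins, the cleavage enzyme and cellular scraps probably follow them and cloud the images. Those samples should go through gel filtration, with the void peak used for grids.

Although your lipids came from tissue, the extract is protein-free and you added only buffer, so that source of background is missing. Apply the suspension to glow-discharged grids, blot and plunge into ethane. Count across several ice thicknesses, since thin ice can exclude larger vesicles.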